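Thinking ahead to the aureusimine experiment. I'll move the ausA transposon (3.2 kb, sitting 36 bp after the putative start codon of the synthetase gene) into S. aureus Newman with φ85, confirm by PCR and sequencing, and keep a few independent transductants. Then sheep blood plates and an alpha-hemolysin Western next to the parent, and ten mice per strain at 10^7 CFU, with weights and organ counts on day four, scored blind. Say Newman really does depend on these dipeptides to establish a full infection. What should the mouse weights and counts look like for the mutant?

Transposon knockouts work best in genes where an early insertion leaves no useful product, and ausA fits that requirement. A 3.2 kb insertion after about twelve codons separates nearly the whole synthetase from its normal expression signals. The start codon is only putative, so a downstream start is conceivable, but rescue would need both transcription beyond the insert and enough functional enzyme to restore dipeptide production. That is unlikely, and LC-MS of the supernatant would confirm the loss. Polarity onto ausB matters little here because it serves the same pathway.

Transduction also assumes that the recipient is otherwise unchanged. Newman's virulence depends heavily on its constitutively active Sae system, and an accidental sae mutation could mimic the attenuation you are looking for. However, φ85 transduction avoids the prolonged hot antibiotic selection that can enrich such mutants, and independent transductants are unlikely to share one by chance. Your blood plates and especially the alpha-hemolysin Western should also expose a major Sae defect.

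If Newman really needs the dipeptides, the mutant should therefore be visibly attenuated. Assuming intravenous inoculation, parent-infected mice should lose roughly 15 to 20% of their weight by day four and carry heavy burdens, around 10^7 to 10^8 CFU in the kidneys as a rough guide. Mutant-infected mice should lose clearly less weight and have lower counts, plausibly by a log or more in the affected organs, although the size and organ pattern cannot be fixed in advance. Matching the parent on both measures would count against your hypothesis.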